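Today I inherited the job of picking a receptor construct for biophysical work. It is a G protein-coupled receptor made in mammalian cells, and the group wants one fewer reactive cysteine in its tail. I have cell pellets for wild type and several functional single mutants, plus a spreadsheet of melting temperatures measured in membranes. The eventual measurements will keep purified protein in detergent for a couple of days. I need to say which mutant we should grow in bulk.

Sorting the spreadsheet is tempting, but it describes a receptor surrounded by a bilayer. Removing a palmitoylated cysteine can leave that number untouched and still ruin stability in detergent. A low scorer might also turn out fine after extraction. Perhaps palmitate anchors the tail in the micelle, though that is unproven. Either way, I cannot shortlist from these numbers.

First, I'll purify a little of every functional mutant and wild type into our final detergent, keeping ligand and cholesteryl hemisuccinate equal. At about 20 ng per G protein activation reaction, small preparations will do.

Next comes the deciding measurement. I'll start at 40–42 °C, adjust until wild type decays measurably, and pull aliquots onto ice over time. After subtracting background, I'll calculate A(t)/A(0), the fraction of starting activity left. I'll cross-check with a 1 °C per minute ramp and trust this ranking over the spreadsheet.

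I also need to see where palmitate actually sits, since position and membrane destabilization won't tell me. I'll digest wild type and mutants with trypsin, chymotrypsin or both, then search tandem mass spectra for an extra 238.23 Da on cysteine. I must skip reduction and alkylation because reductant can break the thioester. Finding nothing won't clear a site, as acylation is fragile and often incomplete.

The acylated cysteine stays, and another goes. If I can't compare purified variants, I'll protect the mapped site even at the cost of a lower membrane melting temperature.

The N-terminal glycans stay too. Comparing PNGase F with mock treatment, in both wild type and the acylation mutant, will show what they contribute.

Finally, I'll test my choice for two days at our working temperature, beside unmodified bacterial receptor if we have some.

I shouldn't overclaim. Support for these reversals comes from a single receptor, and any mutation that removes palmitate also changes a side chain. My own comparison will have to settle our case.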